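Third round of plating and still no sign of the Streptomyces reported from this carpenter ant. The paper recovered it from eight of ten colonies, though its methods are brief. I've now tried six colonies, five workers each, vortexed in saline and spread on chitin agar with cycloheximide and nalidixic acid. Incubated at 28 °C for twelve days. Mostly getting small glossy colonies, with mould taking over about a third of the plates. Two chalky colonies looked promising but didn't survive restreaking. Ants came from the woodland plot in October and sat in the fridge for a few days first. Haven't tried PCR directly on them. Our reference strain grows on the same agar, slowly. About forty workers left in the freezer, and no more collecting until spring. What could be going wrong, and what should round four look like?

My best bet is that Streptomyces is scarce or absent on your ants, since it may be picked up locally. Overgrowth and short incubation come next.

1. Test ten workers first, pooled by colony, using bead beating and Streptomyces PCR, with a reference-spiked control.
2. Crush fifteen, favouring positive colonies, since vortexing misses internal bacteria. Heat half the homogenate at 50 °C for ten minutes to suppress competitors.
3. Plate neat and tenfold dilutions on chitin and humic acid vitamin agars, adding 50 µg/ml nystatin to your antibiotics. Incubate for four to six weeks.
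4. Transfer chalky colonies as agar plugs onto antibiotic-free ISP2.

If PCR is negative, save the rest and plate fresh ants in spring. Meanwhile, ask the authors which body parts they used.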